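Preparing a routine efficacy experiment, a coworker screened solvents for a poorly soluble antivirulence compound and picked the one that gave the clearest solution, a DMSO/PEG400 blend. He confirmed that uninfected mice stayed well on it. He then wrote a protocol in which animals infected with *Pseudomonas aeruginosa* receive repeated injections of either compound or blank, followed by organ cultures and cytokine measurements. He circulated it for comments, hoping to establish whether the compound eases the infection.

His screen asked what dissolves the compound, when the first question should be what leaves the infection alone. Roughly 35% PEG400 or 8% DMSO is enough to prevent *P. aeruginosa* growth, and weaker solutions cannot be presumed harmless to it. The familiar 5% DMSO/40% PEG400 can also bring down organ burdens and inflammation without being injected near the infection. His healthy mice had no disease in which to show this.

The blank group does not solve the problem. If the solvents remove much of the illness in both arms, the compound has little left to improve, and no analysis retrieves the lost difference.

The review recommends these changes, in order:

1. Begin again with a formulation free of DMSO and PEG, preferably aqueous 2-hydroxypropyl-β-cyclodextrin or sulfobutylether-β-cyclodextrin.
2. Work out the required mg/mL as mg/kg divided by mL/kg.
3. Stir dry compound into sterile water containing 10–20% w/v cyclodextrin. Test pH and tonicity, pass the clear liquid through a sterilizing filter, and establish its concentration and stability by assay.
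4. Hold cellulose suspensions (carboxymethylcellulose or hydroxypropylmethylcellulose) and oils (corn, sesame or cottonseed) in reserve, strictly for nonintravenous use.
5. Culture the infecting strain with the excipients singly and combined, alongside an excipient-free medium of equal nutrient strength. Read whole growth curves so that partial inhibition is noticed.
6. Before committing the compound, compare vehicle with volume-matched saline in infected animals under the intended route, schedule and endpoints. Reject it unless any change is minor relative to the anticipated benefit.
7. Include saline and vehicle arms in the definitive experiment. Where the original solvents prove indispensable, limit total exposure and power the study for the diminished room for improvement.

Only one animal model, with closely spaced doses of the combination, underpins this warning. Other schedules and pathogens may behave differently, and substitutes could have effects too. Step 6 checks his own conditions.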